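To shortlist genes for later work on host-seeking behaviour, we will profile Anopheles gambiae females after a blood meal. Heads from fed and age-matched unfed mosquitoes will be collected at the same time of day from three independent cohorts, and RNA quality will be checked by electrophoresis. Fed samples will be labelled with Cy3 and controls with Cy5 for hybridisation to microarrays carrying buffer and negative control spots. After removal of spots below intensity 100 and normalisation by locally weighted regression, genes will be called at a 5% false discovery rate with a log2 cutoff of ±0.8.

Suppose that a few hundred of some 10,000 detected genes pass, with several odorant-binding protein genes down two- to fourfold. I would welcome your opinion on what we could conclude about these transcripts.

Let's put the effect on the board first. Two- to fourfold down is a log2 ratio of −1 to −2, seen across independent cohorts with age and time of day matched. What else could produce that?

Fed samples always carry Cy3, so any dye preference travels with feeding. Locally weighted regression removes the overall and intensity-dependent imbalance, but a probe-specific preference would survive and repeat in every cohort. Such residual effects are usually a few tenths of a log2 unit, with occasional larger outliers. That could push borderline genes across our 0.8 cutoff. To invent the odorant-binding protein result, though, it would need to be unusually large and in the same direction for several different sequences, which is much less likely than a real decrease.

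Could normalisation itself mislead us? It assumes that most genes are unchanged, or that changes roughly balance. With only a few percent of 10,000 genes passing, we have no sign of trouble there. Cross-hybridisation could blur which close relative is responding, but it would more often dilute a difference than create one, and we can check probe uniqueness from the sequences.

So we can reasonably conclude that these transcripts are less abundant, relative to other head RNA, in fed females at the sampled time, and they belong on the shortlist. The fold changes are approximate, and we should trust the strongest ones above those near the cutoff. RT-qPCR or a dye swap on the leading candidates is a sensible step before investing in them. The decrease fits the reduced host-seeking that follows a blood meal, but whether protein levels fall, and whether that affects behaviour, are questions for the later work.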